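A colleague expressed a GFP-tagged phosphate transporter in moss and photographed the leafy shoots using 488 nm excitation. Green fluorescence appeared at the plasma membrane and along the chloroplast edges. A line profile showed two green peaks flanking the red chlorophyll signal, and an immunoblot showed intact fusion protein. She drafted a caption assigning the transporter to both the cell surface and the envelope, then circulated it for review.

Native chloroplast fluorescence can reach the green channel and trace the organelle's edge, however distant chlorophyll's emission peak seems. Her profile therefore fits an artifact too, and the blot cannot identify what glows there. She should record emission spectra from untagged moss chloroplasts and from clear plasma membrane GFP under matching conditions, then use both to unmix the edge signal. Alternatively, she can test whether the edges share her surface GFP's lifetime. An envelope assignment becomes worth pursuing only if GFP is detected there. For now, the caption should claim only the surface.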